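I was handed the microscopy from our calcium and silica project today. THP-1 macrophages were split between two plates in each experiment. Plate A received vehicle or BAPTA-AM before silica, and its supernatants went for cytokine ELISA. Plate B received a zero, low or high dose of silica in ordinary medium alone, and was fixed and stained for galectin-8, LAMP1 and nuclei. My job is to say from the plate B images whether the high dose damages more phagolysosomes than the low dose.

I should count galectin-8-positive compartments per cell and compare the doses in the usual way.

That count can mislead when a treatment interferes with recruitment of the marker. Galectin-8 can need fast, local Ca²⁺ signals to gather at damaged phagosomes, so cells loaded with BAPTA-AM may look protected while remaining just as injured. Comparing chelated with unchelated cells would call for galectin-3 as the damage marker. Here, though, the chelator went only into plate A. Every cell I am scoring was in ordinary medium, with nothing added to buffer the Ca²⁺ escaping from a lesion. Galectin-8 suits the job, particularly as it picks up early damage as well as extensive damage.

First, I will hide the dose labels and check that acquisition settings match within each experiment and that the images are not saturated.

Second, I will outline the cells and segment LAMP1 and galectin-8 separately. I will choose thresholds using the controls and hold them constant across doses, inspecting some overlays to make sure diffuse cytosolic staining is not being counted.

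Third, I will count positive compartments in every cell, including cells with none. If the number of LAMP1 compartments differs between doses, I will use the positive fraction of all compartments.

Fourth, for each dose in each experiment, I will take the mean score and subtract the mean of the cells that received no silica.

Fifth, I will compare those increases between the high and low doses, paired by independent experiment, and report the difference with its confidence interval. I will also look at cell numbers per field, since badly injured cells may have detached.

The existing stains are enough for all of this. My conclusion will concern silica dose and phagolysosomal damage, and I can start on the images now.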